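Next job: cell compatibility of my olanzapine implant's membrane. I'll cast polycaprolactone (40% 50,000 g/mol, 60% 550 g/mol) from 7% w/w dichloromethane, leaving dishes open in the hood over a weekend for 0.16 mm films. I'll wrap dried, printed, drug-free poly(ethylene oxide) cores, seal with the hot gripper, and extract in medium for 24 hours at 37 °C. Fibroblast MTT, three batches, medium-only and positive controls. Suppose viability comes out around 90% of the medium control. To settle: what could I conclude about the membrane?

Residual dichloromethane is the first thing I'd size up. With a rough diffusivity of 10⁻⁸ cm²/s in this soft, plasticised film, diffusion across 0.16 mm takes about seven hours, against some sixty in the hood. Little should remain, and your extract would sample what does.

The 550 g/mol polycaprolactone is the larger potential leachable. Your film weighs roughly 18 mg/cm², including about 11 mg of oligomer, so extraction at 3 cm²/mL makes around 30 mg/mL available. The shortest, most soluble chains should emerge within hours, while longer ones may saturate the medium or stay behind. One day therefore won't exhaust the film, but it should capture the early burst, when exposure is probably highest. Appreciable toxicity from that burst would have pulled viability well below 90%.

You could conclude that the processed, heat-sealed membrane, as part of the drug-free implant, shows no cytotoxicity in a 24-hour fibroblast extract test. Provided the positive control responds and the extract is undiluted, 90% comfortably clears the usual 70% threshold. Report your area-to-volume ratio with it. Long-term degradation products, tissue response and the olanzapine-loaded device remain separate questions.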